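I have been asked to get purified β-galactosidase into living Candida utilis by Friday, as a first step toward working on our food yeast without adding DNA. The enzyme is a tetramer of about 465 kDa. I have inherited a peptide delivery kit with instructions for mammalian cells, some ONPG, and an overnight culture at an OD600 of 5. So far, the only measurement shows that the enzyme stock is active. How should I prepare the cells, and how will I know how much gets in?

The size makes me want to digest the wall. But the kit is Xfect, which delivers this enzyme about as well into intact cells as into spheroplasts. I would spend hours making fragile cells for no demonstrated gain, so the wall stays on.

Buffer deserves my attention first, then growth phase. With early-log cells in salt-free MES, I can expect two to three times the activity of the standard PBS procedure.

1. I will dilute the overnight culture in YPD and regrow it to early log, below an OD600 of 1.
2. I will wash and resuspend the cells at about 4 × 10⁷ per mL in 10 mM MES, pH 6.0, without added salt.
3. I will complex 4–5 µg of enzyme per reaction with Xfect for 30 minutes at room temperature, and prepare a control without peptide.
4. I will incubate cells with each mixture for 60 minutes at 30°C, then wash with PBS. Any cells needed for growth get 30 minutes in YPD at 30°C.
5. Washing leaves some enzyme outside, so I will treat the assay samples with 1% trypsin in PBS for five minutes at 37°C, then wash and lyse them.
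6. Using ONPG, I will calculate OD420/(minutes × assay volume in mL × OD600), convert it with a standard curve, and compare it with the control.
7. I will briefly expose separate cells to 50 mM citrate, pH 4.0, return them immediately to PBS, and image them with a permeant fluorogenic substrate, titrated to avoid saturation. The rim should fade while the interior stays bright.

These conditions rest on one strain, so I will compare MES and PBS at early and mid-log phase in ours. Assaying free enzyme in both buffers will separate changes in activity from changes in delivery. Even a bright interior will not let me claim endosomal escape.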